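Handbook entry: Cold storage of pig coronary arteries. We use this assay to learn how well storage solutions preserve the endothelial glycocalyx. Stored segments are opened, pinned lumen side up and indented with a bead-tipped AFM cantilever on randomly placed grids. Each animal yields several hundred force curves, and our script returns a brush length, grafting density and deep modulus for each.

1. Fit a two-component Gaussian mixture to log length and log deep modulus before averaging. Excised endothelium includes bare sites, whose spuriously short, stiff fits make lost coverage resemble thinning.
2. Map the labels and look for patches, because the algorithm always returns two groups.
3. Report each animal's fraction of long, soft curves, since this measures coverage.
4. Average length logarithmically over those curves only, since the others have no detectable brush.

These labels lack confirmation by staining, so check that partial hyaluronidase digestion moves curves into the bare group.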